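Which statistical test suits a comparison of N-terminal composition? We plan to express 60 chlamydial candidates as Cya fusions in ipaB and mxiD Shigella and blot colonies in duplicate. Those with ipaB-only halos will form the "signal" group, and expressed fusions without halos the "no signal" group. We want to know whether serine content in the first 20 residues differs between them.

A rank test would do, but look at how membership is decided: one group is defined entirely by non-detection. When a detector overlooks true cases, that group becomes a mixture, and a comparison may describe detectability more than the property of interest.

Your "no signal" group is likely to contain secreted fusions, and they could be its majority if the candidates are strong. That would tend to blur a real serine difference. As we don't know why some secreted fusions lack halos, it might even create a false one.

Fix the labels first by testing every halo-negative fusion in liquid. Fractionate exponential cultures of both strains, concentrate supernatants about 25-fold, and blot for Cya, with cAMP receptor protein as the lysis control and IpaD as the secretion control.

Don't promote everything with a visible band, or highly expressed fusions shedding traces will contaminate the other group. Compute (S/c)/(S/c + P) from unsaturated supernatant and pellet intensities, with c the supernatant-to-pellet ratio of culture volumes loaded. No threshold is validated, so assign groups against known secreted and non-secreted fusions, and omit any candidate whose controls fail or which mxiD also releases.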